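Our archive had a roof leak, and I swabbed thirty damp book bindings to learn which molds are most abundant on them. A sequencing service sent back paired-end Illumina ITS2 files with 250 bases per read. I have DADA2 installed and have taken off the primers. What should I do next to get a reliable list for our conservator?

Run Trimmomatic on every swab's reads in paired-end mode with SLIDINGWINDOW:5:20, then give the retained pairs to DADA2 for filtering without fixed truncation.

In some molds, base quality gives way partway through the read. DADA2 ordinarily loses these pairs during filtering or merging, so the main colonizer might never reach your list. Cutting off each poor stretch lets them through, provided the mates still overlap by 12 bases.

This remedy has been tested on few materials, so check it against an untrimmed analysis and cultures from the bindings.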